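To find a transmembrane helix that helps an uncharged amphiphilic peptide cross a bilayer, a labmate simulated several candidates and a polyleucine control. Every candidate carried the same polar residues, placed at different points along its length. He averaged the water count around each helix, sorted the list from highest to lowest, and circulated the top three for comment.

Residue depth varies here, so sorting by water can bury the best candidate. Hydration peaks at intermediate depth, whereas midplane residues ease crossing by depleting lipid tails while staying dry. He should also average the tail beads within 2.0 nm of each helix laterally and 0.5 nm of the midplane vertically. The largest drop from polyleucine, judged against replica error, ranks first, with water separating close candidates. Findings differ between labs, so he should check that this holds by calculating barriers for his shortlist and the wettest helix.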